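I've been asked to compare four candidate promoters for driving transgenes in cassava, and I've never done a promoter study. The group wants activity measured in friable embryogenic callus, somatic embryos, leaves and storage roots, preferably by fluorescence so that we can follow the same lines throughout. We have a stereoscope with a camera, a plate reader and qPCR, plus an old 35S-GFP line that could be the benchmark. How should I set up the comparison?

I'd compare all four against a newly built 35S control in an identical vector. Your old line is useful for setting up imaging, but its insertion site and construct make it an unfair benchmark.

1. Have each promoter drive tdTomato, which is bright and usually clearer than GFP in dense tissue. Use a bandpass emission filter around 570 to 620 nm to exclude chlorophyll, and check background in all four untransformed tissues first.

2. Transform the same callus batch, aiming for about ten independent, low-copy lines per construct, checked by qPCR. Pick them by antibiotic resistance, since picking by brightness biases the result.

3. Image at fixed, unsaturated settings with a fluorescent reference slide, matching embryo stage and leaf position. Subtract untransformed background.

4. For firmer numbers, read cleared extracts in black plates at about 550 nm excitation and 590 nm emission, normalized to total protein. Compare promoters within each tissue, as storage roots contain little protein.

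5. Confirm with RT-qPCR against two validated references, such as PP2A and GTPb, because fluorescence also reflects protein stability.

6. Treat each line as one replicate, averaging three clonal plants.

Allow around 18 months, including four to six in large pots for storage roots, and keep every line backed up in vitro. If a promoter is too weak for fluorescence, GUS is the more sensitive fallback.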